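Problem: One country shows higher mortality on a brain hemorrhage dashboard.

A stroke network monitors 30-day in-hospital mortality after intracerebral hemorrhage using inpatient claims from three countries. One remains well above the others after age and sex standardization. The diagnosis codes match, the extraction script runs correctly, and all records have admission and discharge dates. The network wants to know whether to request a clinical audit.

Check how each country bills deaths shortly after arrival, and align the populations if the rules differ. Where those deaths are outpatient emergency visits, they never reach inpatient claims. A country that records them as stays is penalized despite matching codes.

To diagnose this, tabulate each country's deaths by days since admission. Look for unusually few day-zero deaths in the countries that appear best.

With inpatient claims alone, remove every stay that begins and ends on the same date, whether fatal or not, in all three countries. Divide the remaining deaths by the remaining cases. If emergency records can be obtained, instead add deaths without admission that list the hemorrhage first to both deaths and cases wherever they were omitted. Standardize again with unchanged transfer rules, and display the original and aligned results together.

Support for these corrections comes from heart attacks in one pair of countries, so check that they agree for hemorrhage where possible. Exclusion also removes deaths that early treatment might influence, and a persistent gap does not by itself show poorer care.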